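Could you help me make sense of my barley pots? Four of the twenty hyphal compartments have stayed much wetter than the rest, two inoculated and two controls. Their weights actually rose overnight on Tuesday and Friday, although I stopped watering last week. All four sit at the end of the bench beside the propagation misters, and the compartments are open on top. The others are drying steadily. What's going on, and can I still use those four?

The misters are almost certainly watering those four through their open tops. Overnight weight gain means water came in, and both treatments are affected at the same spot. To confirm it, check the timer for Tuesday and Friday and leave a few dry, weighed dishes there through a misting cycle. If they stay dry, look for drips or runoff under the pots.

Move the four out of range or screen the misters, then fit the same loose covers to all twenty compartments and note the date.

What you can use depends on the measurement:

- Their water loss so far is unusable, because you cannot separate uptake from an unknown input. Smaller mistings may have gone unnoticed on other nights too.
- Colonisation and biomass are still worth recording, flagged as having had a milder drought.
- A fresh dry-down is possible if time allows. Reweigh them, and analyse them as a separate block, comparing at matched soil moisture.

I would base the main analysis on the other sixteen, which leaves eight per treatment if you started with ten each. State that the four were excluded for accidental wetting, and show results with and without them. Check the weight records of their nearest neighbours too, since light drift can slow drying without ever causing a gain.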